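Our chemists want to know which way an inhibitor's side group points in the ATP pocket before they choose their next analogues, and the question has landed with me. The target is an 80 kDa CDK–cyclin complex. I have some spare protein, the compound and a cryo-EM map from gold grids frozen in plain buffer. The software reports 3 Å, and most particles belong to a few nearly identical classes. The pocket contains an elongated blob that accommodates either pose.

I can't choose a pose yet. Those matching classes suggest one dominant orientation, so the blob's elongation may be smearing, which tilting would only partly repair. I'll refreeze at 0.4 mg/mL with inhibitor and 200 µM of the short, lysine-rich cryo-EM peptide that resembles the start of cyclin B1. Its track record is slight, so I'll compare against peptide-free grids, taking at least 500 movies each through 3D refinement. Full collection waits for well-spread views and streak-free density. Before advising the chemists, I'll also check whether anything near the pocket could be peptide.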